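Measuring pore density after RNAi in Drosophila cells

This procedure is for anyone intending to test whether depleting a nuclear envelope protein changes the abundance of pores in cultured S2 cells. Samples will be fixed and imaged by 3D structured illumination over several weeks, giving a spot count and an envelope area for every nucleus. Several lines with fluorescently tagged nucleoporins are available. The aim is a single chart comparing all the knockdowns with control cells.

1. Choose one nucleoporin and one fluorophore for the whole chart. This matters most. In fixed fission yeast under this kind of microscope, differently tagged strains give reproducibly different counts, and the cause is undetermined. The effect isn't established in fly cells, but using whichever line is ready risks crediting a marker difference to RNAi.

2. Be wary of basket proteins for total counts. In fission yeast, Alm1 misses around half the pores and Nup211 may act similarly, so avoiding their fly counterpart is a sensible precaution.

3. Run control RNAi in the same line every time. Counts can shift between replicates without any change of marker.

4. Match cell cycle stages and freeze the detection settings, since either can alter the count.

5. Divide each count by envelope area, then by the mean density of that run's control. Chart these ratios across replicates. This ties each result to its own baseline, though an advantage over raw densities has not been demonstrated.

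6. Compare every density change with total nuclear fluorescence per envelope area, measured before reconstruction. Yeast simulations put undercounting at about 10–30% at typical densities, and the figure here may differ. It worsens with density and probably with clustering, so ratios and extra markers cannot be trusted to cancel it. Never infer pore loss from a fall in counts alone.

7. Repeat key knockdowns in a second tagged line with its own control. A marker's offset may not hold steady after depletion.

8. If two lines must share a comparison, first grow, fix and image untreated cells of both together on three days. Work out their density ratio for each day. This can uncover an offset without identifying its source. Treat the lines as comparable under those conditions only when both the departure from one and the day-to-day spread are small relative to the knockdown effect of interest. In all other cases, give each line its own baseline.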